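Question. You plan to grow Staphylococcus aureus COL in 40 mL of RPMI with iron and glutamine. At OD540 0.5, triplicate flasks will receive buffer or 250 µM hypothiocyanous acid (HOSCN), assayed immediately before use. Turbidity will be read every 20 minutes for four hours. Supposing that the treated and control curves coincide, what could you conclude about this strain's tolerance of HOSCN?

Model answer. Decay during storage is an unlikely explanation, because the stock is assayed just before dosing.

The weakness is that one environment is being used to judge a property of the organism. Surroundings can alter both how long a chemical lasts and how well cells withstand it, so a recipe cannot establish which test is the harshest. Here it is tempting to argue that thiol-poor RPMI gives HOSCN its best chance, and that cells unaffected there would be unaffected in broth. That would overstate their tolerance.

COL is in fact more sensitive in LB, where about 135 µM delays growth by an hour and 250 µM by two, followed by recovery. Whether RPMI consumes the oxidant or makes the cells hardier is unknown.

The curves would show only that this dose does not delay growth in this medium, and would leave a transcriptional response possible. To go further, give 250 µM from one batch to LB and RPMI cultures at equal density, each with a buffer control. A stall in LB alone implicates the medium, while no stall in either calls for rechecking the stock.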